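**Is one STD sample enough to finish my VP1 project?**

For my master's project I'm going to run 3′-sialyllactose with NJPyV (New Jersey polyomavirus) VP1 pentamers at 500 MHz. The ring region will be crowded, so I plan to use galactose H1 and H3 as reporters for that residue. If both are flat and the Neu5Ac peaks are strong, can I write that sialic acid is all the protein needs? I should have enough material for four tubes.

**Best answer**

No. Those two protons really are flat with NJPyV VP1, and yet galactose makes nearly a third of the buried contact area in the crystal. Why it doesn't show is unresolved. More to the point, 2-O-methyl-α-Neu5Ac by itself gives no sign of binding at 2 mM.

Spend all four tubes, at 27 µM protein with 2 s saturation:

- Run your planned 3′-sialyllactose sample in the first.
- Put 2 mM of the methyl glycoside in the second, which directly tests your claim. When it comes up empty, add 3′-sialyllactose to that tube so you know the protein was working.
- Mix 1 mM 3′-sialyllactose with 1 mM 6′-sialyllactose in the third. Their Neu5Ac equatorial H3 peaks are distinct, and you should see transfer only to the 3′ form.
- Give the 6′ form the fourth to itself, so competition can't be blamed.

Quote the concentration with every negative, because "undetected at 2 mM" doesn't mean "never binds". Then write up the ligand with its galactose and α2,3 linkage left in.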